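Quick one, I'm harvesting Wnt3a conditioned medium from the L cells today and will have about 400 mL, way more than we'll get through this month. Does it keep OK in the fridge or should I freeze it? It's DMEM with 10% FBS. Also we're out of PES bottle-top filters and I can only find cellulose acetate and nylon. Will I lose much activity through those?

Keep this month's supply in the fridge, freeze the rest, and use the cellulose acetate filter. It binds very little protein, so you shouldn't lose much activity, especially with 10% FBS as a carrier. Skip the nylon, which binds much more.

- Spin the medium at about 1,000 g for 10 minutes before filtering at 0.22 µm, so debris doesn't clog the membrane. Use gentle vacuum to avoid foaming.
- Pool everything before aliquoting so it's one consistent batch. If you're taking a second harvest, hold the first at 4 °C and combine them.
- Store the working stock at 4 °C, where serum-containing Wnt3a medium generally keeps well for a month or two.
- Freeze the remainder at −80 °C in roughly one-week portions, leaving headspace. Thaw each once, overnight in the fridge, and mix gently. One thaw may cost a little activity, but repeated cycles are the thing to avoid.

Test a little in your usual Wnt assay now, then compare the first thawed tube so you can adjust the dilution if needed. If you're collecting control medium from parental L cells, filter and store it the same way.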